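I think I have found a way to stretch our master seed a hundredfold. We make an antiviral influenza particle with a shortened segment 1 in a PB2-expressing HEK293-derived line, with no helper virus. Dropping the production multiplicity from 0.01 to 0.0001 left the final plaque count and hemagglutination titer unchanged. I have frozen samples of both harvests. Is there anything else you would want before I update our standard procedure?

I would want evidence of equal potency. With PB2 coming from the cells, neither titer requires the shortened segment. Sparse infection probably lets particles lacking it multiply, which can weaken suppression over tenfold.

Measure that segment in both harvests by replicate junction-spanning RT-qPCR, and divide by the mean copies of segments 5 and 8. Then compare interference in non-complementing cells at a challenge multiplicity of 0.01, reading plaques on non-complementing cells. Change the procedure only if interference holds up. Published support is narrow, so confirm the answer with a fresh pair of harvests.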